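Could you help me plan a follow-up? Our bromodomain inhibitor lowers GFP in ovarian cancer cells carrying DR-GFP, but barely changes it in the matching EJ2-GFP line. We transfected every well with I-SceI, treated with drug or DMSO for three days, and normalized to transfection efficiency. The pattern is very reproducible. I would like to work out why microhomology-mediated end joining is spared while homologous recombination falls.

You have not yet shown that it is spared. A drug can raise GFP without I-SceI, concealing lost repair however reproducible the readings are. Treat both lines with drug and DMSO, with and without I-SceI, at your original dose for three days. Inspect the nuclease-free wells first. If the drug leaves them unchanged, your comparison stands. If they rise appreciably relative to the induced signal, call the result confounded, since subtraction is only approximate. Then remeasure with pre-cut, non-replicating reporter plasmids, normalized to intact plasmids under each treatment, before pursuing a mechanism.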